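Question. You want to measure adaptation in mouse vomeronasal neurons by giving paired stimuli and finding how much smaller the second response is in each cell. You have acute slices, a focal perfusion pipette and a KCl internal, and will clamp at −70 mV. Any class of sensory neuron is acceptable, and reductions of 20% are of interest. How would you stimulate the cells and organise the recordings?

Model answer. The quantity sought is a fraction of a response, and the size of that response depends on a choice still to be made. Recording noise does not shrink along with a signal, so a stimulus that activates many cells can still be useless for measuring a modest change in any one of them.

Here the convenient choice would be 1:100 urine, which activates about 40% of neurons but evokes only 2–4 pA. A 20% reduction is about 0.6 pA, comparable to the noise, so partial adaptation could be mistaken for full recovery.

I would use 10 nM 17β-estradiol 3,17-disulfate (E1050), which evokes roughly 200 times more current in responsive neurons, for unknown reasons. I would dilute it from DMSO stock on the day and screen the apical layer, allowing for response rates from below 1% to about 12%. Planning around 500 pA makes a 20% reduction about 100 pA. That amplitude rests on limited evidence from mice lacking one or both copies of the type 3 InsP3 receptor gene, so I would first confirm it in our animals. Starting with 5 s pulses, I would establish the rest needed between pairs, then divide each second peak by the first peak of its own pair.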